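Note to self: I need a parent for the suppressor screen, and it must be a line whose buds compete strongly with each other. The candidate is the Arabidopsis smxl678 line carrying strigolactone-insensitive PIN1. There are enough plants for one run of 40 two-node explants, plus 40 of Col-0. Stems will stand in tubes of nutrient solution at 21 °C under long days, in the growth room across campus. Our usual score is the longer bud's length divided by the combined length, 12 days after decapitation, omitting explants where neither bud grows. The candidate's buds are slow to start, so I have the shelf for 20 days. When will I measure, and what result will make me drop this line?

I have one run, a candidate whose buds start slowly, and eight more days than usual. For the screen, I need a parent in which one growing bud keeps the other suppressed, so that two growing buds will stand out.

The usual score only registers how unequal two lengths are on one day. Lasting suppression gives a high value, but so does a head start. Buds of 12 and 3 mm score 0.8 even if the smaller is about to grow just as fast. In the other direction, two barely started buds score near 0.5 even if one will eventually dominate. With this line, day 12 could mislead either way, and omitting inactive explants could leave only an unrepresentative early subset.

Simply moving the endpoint to day 20 does not settle this. A late second bud could still look suppressed, while a truly suppressed one might be released once the leader finishes elongating. I need to know what the smaller bud does while the larger is actively growing, and that requires repeated lengths from the same explants. Measuring is nondestructive, so the cost is walking across campus.

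Ruler error matters little once growth is sustained over several visits, and room conditions are shared with Col-0. Ageing stems or low solution could stall a bud, but a vigorously growing partner argues against either, and I can top up as I measure.

I will measure both buds on every numbered explant at decapitation and every two days through day 20, comparing genotypes over the six days after each leader begins sustained elongation. I will drop the line if the second bud also enters sustained growth during that window in most active explants, or clearly more often than in Col-0, however high the day-12 score. Explants starting too late to provide that window will be recorded as unresolved. I am fairly confident this separates strong competition from delay, although forty explants will not resolve a small difference.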